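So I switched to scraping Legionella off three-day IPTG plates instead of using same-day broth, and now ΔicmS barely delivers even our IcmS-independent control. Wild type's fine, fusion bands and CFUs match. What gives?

My best bet is that your ΔicmS bacteria have lost much of their DotL, the Dot/Icm coupling protein. Three-day plate growth is largely in stationary phase, and without IcmS, the ClpAP protease degrades DotL as cells enter that phase. Export then falls even for IcmS-independent substrates, while wild type keeps its DotL. Matching bands and CFUs show expression and viability, but not readiness to translocate.

The simplest fix is to return to broth. Induce with 0.5 to 1 mM IPTG in early exponential phase for about 2.5 hours, and harvest both strains in late exponential phase, while density is still rising. Dot/Icm already works then, so don't wait for a plateau or peak motility.

The next candidate is induction time. Three days on IPTG could leave the fusion aggregated or burden an already compromised secretion system, and a whole-cell blot would look the same. The short broth induction should fix that too. Less likely, prolonged expression has selected a secondary dot/icm defect, so start again from frozen stock.

Wild type may also be less fine than it looks. If its signal is near saturation, both strains could have dropped substantially while only the mutant shows it. A threefold MOI dilution series will reveal that.

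To sort it out in one experiment, test the control fusion in both strains using late exponential broth, three-day IPTG plates, and plain two-day growth repatched onto IPTG overnight. Add three-day plain plates, resuspended and briefly induced. Infect one host plate, include a dotA negative, and spin the bacteria on to reduce motility differences. If briefly induced old bacteria still fail, age is the likely cause. If they recover, suspect long induction, although time in broth may itself restore DotL. Plates may not behave exactly like stationary broth, so blot equal cell amounts for DotL if you have an antibody. If even the broth culture fails, harvest earlier, then check the strain and retransform.

If you want the convenience of plates, use the overnight patches only if the mutant delivers the control about as well as wild type, since even these may be partly stationary. Until that control recovers, don't use these runs to call any effector IcmS-dependent.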